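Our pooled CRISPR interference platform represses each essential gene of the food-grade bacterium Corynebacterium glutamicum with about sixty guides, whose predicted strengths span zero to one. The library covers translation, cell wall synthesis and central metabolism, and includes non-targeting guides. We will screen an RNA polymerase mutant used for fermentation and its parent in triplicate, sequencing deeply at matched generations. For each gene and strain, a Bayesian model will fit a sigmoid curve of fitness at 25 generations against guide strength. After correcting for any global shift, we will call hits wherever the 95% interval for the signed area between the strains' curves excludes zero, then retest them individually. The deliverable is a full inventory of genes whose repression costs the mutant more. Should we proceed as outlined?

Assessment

A polymerase mutant may grow more slowly or alter repression generally, but matched generations, non-targeting guides and the global correction deal reasonably with both. Errors in predicted guide strength are largely shared between strains and averaged over sixty guides. Testing hundreds of genes at 95% will yield some false hits, which individual retesting should remove. Retesting cannot recover missed genes, however, and the deliverable is a full inventory.

The area between two sigmoids with the same plateaus is roughly their height multiplied by the distance between their midpoints. Suppose the mutation halves the repression a gene can tolerate. A midpoint moving from 0.6 to 0.3 gives an area of 0.3 times the height, with about eighteen evenly spaced guides between the midpoints. A move from 0.04 to 0.02 is the same twofold change, but gives one fifteenth of the area and about one informative guide. Its interval would probably include zero. The score therefore loses sensitivity for genes that already tolerate very little repression in the parent.

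Differences in the lower plateau may not save those genes. A guide that halves growth rate falls behind by 12.5 doublings over 25 generations, a depletion of nearly 6,000-fold. Starting from a thousand reads, it would be effectively absent, as would a guide that stopped growth entirely. Both strains can then sit at the same measurement floor across most of the guide range. Translation genes are especially exposed, because growth depends closely on ribosome output, and their coupling to transcription makes them plausible true hits in this mutant.

Proceed, but with the calling rule amended, since there is a substantial risk of omitting some of the most sensitive genes, although their number is hard to predict. Classify genes that bottom out with weak guides in both strains as unresolved, and include them in the individual retests using finely graded, mild repression and direct growth rates before calling the inventory complete.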